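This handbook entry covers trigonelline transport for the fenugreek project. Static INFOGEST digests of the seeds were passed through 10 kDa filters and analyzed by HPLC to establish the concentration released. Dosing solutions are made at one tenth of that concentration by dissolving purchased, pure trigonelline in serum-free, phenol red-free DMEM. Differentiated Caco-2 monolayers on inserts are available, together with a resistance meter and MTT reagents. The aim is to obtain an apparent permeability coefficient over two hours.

Run the ordinary transport assay, with no extra cleanup of the dosing solution. Additional filtration matters when digest itself touches the cells. In that case, a 10 kDa filtrate at 1:10 can sharply lower transepithelial electrical resistance (TEER) despite normal MTT, and 3 kDa is generally safer. Findings on that vary among laboratories, so anyone dosing digests should check TEER in a pilot. Here the cells receive only a pure compound in medium. The digest supplied a target concentration, and none of its components reach the inserts.

1. Warm the dosing solution and fresh medium to 37°C and check their pH, because temperature and pH can affect transport.
2. Wash the monolayers gently and let them equilibrate, since handling can disturb resistance.
3. Record TEER and exclude inserts below the laboratory's usual limit, because an incomplete barrier overstates permeability.
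4. Add dosing solution apically and fresh medium basolaterally. Keep some of the dose to establish its true concentration, and include medium-only inserts to reveal handling effects.
5. Sample the basolateral side at 30, 60, 90 and 120 minutes. Replace each withdrawn volume and correct for the amount removed, so that cumulative transport is accurate.
6. Take a final apical sample, read TEER again and run MTT. Compare both readings with the controls, as you would for any test compound, to confirm that the cells remained intact.
7. Quantify trigonelline by HPLC and check the mass balance, because losses to cells or plastic can bias the estimate.
8. Calculate Papp = (dQ/dt) / (A × C0), where dQ/dt is the linear rate of basolateral appearance, A is the insert area and C0 is the starting concentration. This allows comparison across inserts and doses.

Report the value as the permeability of pure trigonelline, since the assay does not include the seed matrix.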